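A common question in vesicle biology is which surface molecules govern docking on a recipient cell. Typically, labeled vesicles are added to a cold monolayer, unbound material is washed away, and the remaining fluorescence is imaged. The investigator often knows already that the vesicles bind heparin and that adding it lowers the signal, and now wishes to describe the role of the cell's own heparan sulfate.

Decide that role by heparinase digestion against a mock, confirming removal by immunostaining. Heparin binds more promiscuously than heparan sulfate, so it can block docking even where the native sugar is a barrier. For fibroblast vesicles on fibroblasts, expect roughly 2- to 2.5-fold more binding after digesting either surface. Therefore, set detector gain on a digested sample and keep readings linear to five times control. A rise supports hindrance, and a fall supports attachment. Results differ between laboratories, so check each pairing of vesicle and cell yourself.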